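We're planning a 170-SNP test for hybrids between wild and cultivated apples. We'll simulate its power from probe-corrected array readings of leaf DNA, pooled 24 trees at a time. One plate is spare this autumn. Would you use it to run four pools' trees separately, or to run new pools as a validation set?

New pools would change the samples while keeping the measurement, and errors built into a measurement come back looking like confirmation. Structural biologists meet this when a crystal and a prediction agree on a protein shape that is wrong in solution, probably because both select the same packing. It takes a different measurement, X-ray scattering in solution, to expose it.

Single-tree genotypes offer you that independence. With salmon, pooled arrays can overstate Fst despite correction, possibly because low-frequency alleles appear absent. That's only a suspicion for apples, but it would make your test seem better at catching backcrosses than it is.

Run the trees separately, since validation pools would carry the same inflation. Compare pooled and individual Fst against one reference population, preferably using trees outside your probe calibration. Before simulating, bring zeros up to 0.025 and ones down to 0.975. Resample each pooled frequency from a beta distribution with that mean and concentration 200, taking the first value closer to the other population. If panel Fst falls by less than the discrepancy you measured, lower the concentration and repeat.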